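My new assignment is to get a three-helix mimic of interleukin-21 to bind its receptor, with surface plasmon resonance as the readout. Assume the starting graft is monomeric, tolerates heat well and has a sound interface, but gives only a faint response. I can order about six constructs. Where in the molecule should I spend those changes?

The obvious choice is to cluster them around the motif, but that could exclude the winner. Even with a parent melting near 70°C, a remote disulfide can boost apparent affinity over tenfold and beat closer ones. That is known for a single far-end pair in a designed three-helix bundle, so I will spread my bets. Each construct gets one disulfide that spares the contacts, and one will link scaffold residues at the far ends of the motif-bearing helices. I will titrate all six purified monomers against the parent's benchmark and choose by affinity.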